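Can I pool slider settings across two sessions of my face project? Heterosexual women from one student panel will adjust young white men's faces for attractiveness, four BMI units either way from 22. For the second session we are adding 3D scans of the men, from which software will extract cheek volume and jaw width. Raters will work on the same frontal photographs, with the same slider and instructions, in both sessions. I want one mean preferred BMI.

Yes. Pooling becomes misleading when some settings are made on frontal photographs and others on 3D faces seen from the front and in half profile, because women set the latter roughly 1.4 BMI units heavier. Your scans only go to the measuring software. Every judgment is made on the same photographs with the same task, so no difference of format can enter the mean.

Average each woman's settings, pool the women from both sessions, and report the mean and its confidence interval as the preferred BMI in frontal photographs.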